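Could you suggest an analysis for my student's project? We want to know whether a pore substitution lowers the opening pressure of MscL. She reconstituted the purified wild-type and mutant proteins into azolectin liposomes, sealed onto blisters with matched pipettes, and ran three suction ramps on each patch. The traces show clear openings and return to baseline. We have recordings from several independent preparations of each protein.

Most people would start by comparing the pressures at first opening, and that is the right plan here. It becomes unreliable in patches on intact cells, where early suction can evoke partial responses that mask a mutation's effect, probably through cytoskeletal resistance. Your liposomes have no cytoskeleton, so there is no such support to loosen by prolonged cycling.

Have her note the onset pressure on every ramp, including the first, and calculate one mean per patch. Summarize those by preparation, then report the difference between mutant and wild type with a confidence interval.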